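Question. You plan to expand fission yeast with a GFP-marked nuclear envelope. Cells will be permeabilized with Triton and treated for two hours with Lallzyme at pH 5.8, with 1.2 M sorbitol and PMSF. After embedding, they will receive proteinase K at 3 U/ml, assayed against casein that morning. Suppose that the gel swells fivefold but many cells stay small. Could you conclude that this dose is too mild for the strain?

Model answer. Weak proteinase K stock is the obvious worry, but the same-day assay excludes it. More telling is that a crude enzyme is partly inhibited ahead of a very mild digestion. A specimen responds to all the cleavage it receives, intended or otherwise, so calibrating one source cannot guarantee the total.

The uncounted source here is probably the protease contaminating Lallzyme. Adding PMSF at that stage leaves cells unexpanded or misshapen at 3 U/ml, although the evidence is qualitative. Blaming the strain would be unjustified, and raising the dose could sacrifice GFP needlessly.

Repeat with uninhibited Lallzyme and the same proteinase K treatment, for 30 minutes at 37°C. Preserve GFP by removing the Triton permeabilization and including 0.05% fresh glutathione during gelation. Only if cells still lag should you titrate upward, taking the lowest dose that expands them uniformly.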